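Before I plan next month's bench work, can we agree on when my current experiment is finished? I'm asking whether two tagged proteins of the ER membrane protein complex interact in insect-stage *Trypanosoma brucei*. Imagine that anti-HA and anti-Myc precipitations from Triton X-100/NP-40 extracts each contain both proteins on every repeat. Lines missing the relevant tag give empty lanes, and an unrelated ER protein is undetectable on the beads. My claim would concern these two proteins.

At that point you would be finished. This is the very complex in which genuine subunits often co-precipitate from one side only, with either HA or Myc tags and in those detergents. People who demand recovery from both sides can therefore strike real subunits off their lists. Laboratories don't all get the same pattern, however, and at least one pair in this complex does work from both sides.

Your imagined result puts your pair in that category. Both proteins appear in both eluates, so it makes no difference why other pairs fail. Separating intact complexes on a native gel is useful when membership is in doubt, but your claim is an interaction for which both tests would be positive and both specificity controls clean.

Assemble one panel for each antibody, showing the input, the captured protein and its partner. Include the lanes from lines missing the tag and the unrelated protein blot, and name the detergents in the legend. Then record the interaction as established and give next month to your next question.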